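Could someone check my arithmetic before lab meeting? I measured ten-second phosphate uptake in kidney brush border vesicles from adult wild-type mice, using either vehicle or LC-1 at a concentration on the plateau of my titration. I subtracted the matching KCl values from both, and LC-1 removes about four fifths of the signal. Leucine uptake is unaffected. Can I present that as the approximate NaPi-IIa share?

Yes, you can. LC-1 also blocks NaPi-IIb and NaPi-IIc, so it exaggerates NaPi-IIa wherever those two carry substantial uptake, as in human kidney vesicles. There you would need a selective inhibitor such as BAY-767 alongside it. Your vesicles come from wild-type mouse kidney, where IIb and IIc contribute almost nothing, so the two compounds should give nearly the same answer. Calculate 100 × (vehicle − LC-1)/vehicle from each animal's KCl-corrected values and present it as the approximate NaPi-IIa share. Around 80% is what you would expect.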